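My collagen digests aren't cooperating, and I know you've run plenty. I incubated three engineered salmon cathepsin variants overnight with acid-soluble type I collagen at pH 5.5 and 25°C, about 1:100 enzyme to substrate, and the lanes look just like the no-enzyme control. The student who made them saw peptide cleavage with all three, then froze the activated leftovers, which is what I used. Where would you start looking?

I'd start with the frozen leftovers, since activated cathepsins can digest themselves or lose activity on freezing. I haven't run digests myself, but this order should separate the causes quickly.

1. Check that the enzymes still work. Repeat the student's peptide assay in your digest buffer with 2 to 5 mM fresh DTT and 1 mM EDTA, assuming these are cysteine cathepsins. If rates remain well below the originals, activate fresh proenzyme and use it immediately.

2. Test whether the triple helix is the obstacle. Digest native collagen beside some heated at 60°C for 15 minutes. Cleavage of only the heated sample means the enzyme works but struggles with the helix, as most cathepsins other than K do.

3. Push the conditions. Try 1:10 enzyme to substrate at pH 4.5, 5.0 and 5.5, sampling at 4 and 24 hours. Check the pH after adding the acidic collagen. For K-like variants, try about 0.1% chondroitin 4-sulfate. Mammalian collagen tolerates 28 to 30°C, but fish collagen may already unfold at 25°C.

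Include wild type and, ideally, human cathepsin K as a positive control. Stop reactions with E-64 before heating in sample buffer, to avoid digestion as the collagen unfolds. On a 6 to 7.5% gel, watch for fading beta and gamma bands, since telopeptide trimming barely shifts the alpha chains.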